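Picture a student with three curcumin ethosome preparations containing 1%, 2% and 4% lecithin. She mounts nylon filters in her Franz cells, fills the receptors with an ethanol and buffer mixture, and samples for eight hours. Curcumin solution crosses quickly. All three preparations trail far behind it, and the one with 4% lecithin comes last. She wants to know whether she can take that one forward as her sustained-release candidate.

A quick yes would credit the vesicles with a delay that may belong to the filter. Vesicles can associate with a membrane and hold drug there, and extra lipid can worsen this enough to make the fastest preparation look slowest. Her solution contains no vesicles, so its speed cannot clear the nylon. That reassuring gap could be the nylon's own work.

She should run all three preparations, above all the 4%, plus the solution, on nylon and on another material of equal pore size, such as presoaked PTFE. About six cells each will do.

Have her compare three things. First comes the rate, the slope of cumulative release per area against the square root of time. Second comes the lag, that line's horizontal intercept squared. Third comes retained curcumin, assayed after sonicating each chopped filter in ethanol for 15 minutes.

If the ratio of rates between membranes shifts with lecithin beyond replicate scatter, a membrane is shaping her answer. She should discard one that is slower, lags longer and holds more drug, then check the other's receptor fluid for lipid, since escaping vesicles would inflate its rates.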